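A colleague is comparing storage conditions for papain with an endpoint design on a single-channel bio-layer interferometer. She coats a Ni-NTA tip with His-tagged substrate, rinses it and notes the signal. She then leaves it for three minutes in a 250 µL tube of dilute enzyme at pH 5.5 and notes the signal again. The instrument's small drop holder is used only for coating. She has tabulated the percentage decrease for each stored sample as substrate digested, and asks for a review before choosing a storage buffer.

Each decrease arises from two processes: papain cuts the substrate, and uncut substrate slips off the nickel because acid weakens the tag's hold. Three minutes in a tube can cost several percent of the load with no digestion, so even dead enzyme would seem partly active. Two readings cannot separate these losses.

She should repeat the measurement in the 4 µL holder, where net leaching essentially ceases, apparently because freed protein is recaptured. After coating, she should rinse for 60 seconds in a tube, then for 30 seconds in a fresh buffer drop. Once that trace is level, she can take the starting reading and exchange the drop for 4 µL of enzyme. Both readings then come from the same vessel. Digestion is the decrease minus that of an equally loaded drop blank, with enzyme diluted enough to keep the response proportional.

The drop behavior has only been established in brief runs under narrow conditions. She should therefore verify that fully inhibited papain holds steady for all three minutes, and stay below about five because of evaporation.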